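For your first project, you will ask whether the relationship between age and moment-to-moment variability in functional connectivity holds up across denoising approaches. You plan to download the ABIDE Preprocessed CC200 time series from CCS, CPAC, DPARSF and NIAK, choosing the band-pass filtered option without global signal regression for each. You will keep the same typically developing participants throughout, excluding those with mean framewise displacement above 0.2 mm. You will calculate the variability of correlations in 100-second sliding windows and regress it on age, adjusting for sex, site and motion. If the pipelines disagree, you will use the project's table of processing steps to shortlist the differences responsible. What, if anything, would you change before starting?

Start with what makes a windowed correlation fluctuate. Connectivity may really change, but the estimate also wobbles because each window holds little information. With a passband of 0.01 to 0.1 Hz, 100 seconds contains only about eighteen independent observations. That gives a standard deviation near 0.25 for unrelated signals, even when nothing changes. Your measure will therefore respond strongly to the frequency content of each time series.

Much of your design is already sound. Keeping the same participants removes sample differences, and a common atlas and global signal choice remove two major sources of disagreement. The window is long enough for the nominal lower cutoff. Repetition times differ between sites, but defining windows in seconds and adjusting for site largely handles that. Motion is related to age, though your threshold and covariate are reasonable defences.

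The weaker assumption is that four downloads labelled as filtered have the same effective bandwidth. Filters differ in sharpness, and nuisance regression after filtering can put unwanted frequencies back. A pipeline retaining more fast signal will have more independent observations per window and appear less variable. If that retained signal includes breathing or movement that changes with age, the age slope can shift too.

Censoring matters for a related reason. If NIAK's scrubbing has removed rows, a fixed number of rows no longer spans 100 seconds, and the joins disturb the spectrum most in restless children. A table of steps describes intended processing, so it cannot show the size of either effect. You could end up blaming the choice of nuisance regressors for a difference in timing or bandwidth.

I would keep the design, but inspect the files before fitting anything. Compare power spectra for the same participants across all four pipelines, and compare row counts with the acquired scan lengths. Let those measured differences lead your shortlist. I am confident that bandwidth affects your measure, while a mismatch in these downloads remains only a risk.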